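Biological functions share parts and machinery, so a tool built to remove one often removes another, and the first gets credit for both. Consider Sec22b, which immunologists deplete to interrupt a supply route involved in displaying antigens. Depletion can also nearly erase compartments holding a peptide-trimming enzyme, possibly by misdirecting it. Routine stains miss this, and because that enzyme also supports display, the supply route may look more important than it is.

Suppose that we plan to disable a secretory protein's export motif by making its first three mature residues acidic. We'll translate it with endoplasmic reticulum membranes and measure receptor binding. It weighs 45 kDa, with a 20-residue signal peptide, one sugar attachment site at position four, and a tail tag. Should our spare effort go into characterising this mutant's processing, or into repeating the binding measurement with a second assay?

Everything here hangs on one alteration sparing its immediate neighbour. If it doesn't, any second assay inherits the same double defect. The motif is our supply route, and the sugar is the compartment that nobody stained. Whatever its absence did to binding would be ascribed to the motif.

Examine processing first. Acidic residues between the signal cleavage site and a nearby attachment site can prevent glycosylation, even with that site intact and cleavage normal. The reason is untested and laboratories' findings are mixed, so each mutant needs checking. Change the acceptor asparagine to glutamine in both wild type and mutant, and run all four protease-protected products on a long gel. An unglycosylated mutant should line up with both standards, 2–3 kDa below wild type, and be unaffected by the sugar-removing enzyme Endo H. If so, confirm that the sugar-free protein with an intact motif still binds and is secreted, then compare binding between the two sugar-free versions.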